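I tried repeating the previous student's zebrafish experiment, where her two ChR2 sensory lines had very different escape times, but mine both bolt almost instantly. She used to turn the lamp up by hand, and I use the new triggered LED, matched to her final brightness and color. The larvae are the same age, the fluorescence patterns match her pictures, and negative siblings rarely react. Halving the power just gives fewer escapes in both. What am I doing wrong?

Probably nothing. My best bet is that her result depended on turning the lamp up by hand, because lines that respond alike to abrupt light can differ sharply when it rises slowly. With a slow rise, a sensitive line reaches threshold early and a less sensitive one gets there later, so a difference in threshold shows up as a difference in time. Your LED reaches full brightness almost instantly, firing the neurons in synchrony and taking both lines past threshold together. Halving the power keeps that abrupt onset, so it doesn't recreate her stimulus. The lines may also adapt differently to gradually rising light, which would fit with both losing responses when you dim the step.

To test this, program a ramp to the same final irradiance, using the driver's analog input, since the trigger input usually only switches it on and off. Ask her how long she took, or estimate it from the background brightness in her videos. Failing that, try ramps of 1, 3 and 10 seconds alongside your step. Start with 10 to 15 larvae per line plus negative siblings, shuffle the order, and leave about two minutes between trials. Check the output with a photodiode, because drivers can jump at the bottom of their range.

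Record both the time and the irradiance at escape, and keep count of nonresponders. If each line escapes at its own fairly constant irradiance across ramp speeds, you have a threshold difference. If one needs much more light or stops responding on slower ramps, adaptation or ChR2 desensitization is more likely. Either could reflect expression level as well as cell type, so be careful about calling it a circuit difference. Repeat the most useful ramp about seven times per larva and compare each animal's median latency and coefficient of variation (SD/mean), since lines may differ in consistency as well as speed.

Also check your frame rate. Fast escapes can begin within about 10 to 20 ms, so you need 500 to 1,000 fps to separate two lines that both look instantaneous.

If ramps don't bring the difference back, borrow her lamp and run both sources on the same clutch, checking what she counted as time zero. For future comparisons, measure escape probability across six or so intensities and include a programmed ramp, since steps alone can hide a difference. Both are easier to reproduce than a hand-turned dial.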